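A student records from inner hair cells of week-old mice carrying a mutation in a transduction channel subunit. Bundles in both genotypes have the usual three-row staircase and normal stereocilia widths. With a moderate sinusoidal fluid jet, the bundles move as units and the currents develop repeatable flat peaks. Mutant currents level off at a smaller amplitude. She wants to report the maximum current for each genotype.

**1. How do these flat peaks arise?**

Deflection opens transduction channels until further movement can open no more, and the reverse swing closes them.

**2. When can a plateau conceal current?**

Bundles with extra, thickened or crowded rows may be incompletely stimulated, yet split under stronger drive. An excitatory step between two safe bursts can then expose missed current.

**3. What should she report?**

Her bundles have normal architecture and saturate intact, so the sinusoid suffices. She should report each cell's saturated peak-to-peak current and compare genotypes directly.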